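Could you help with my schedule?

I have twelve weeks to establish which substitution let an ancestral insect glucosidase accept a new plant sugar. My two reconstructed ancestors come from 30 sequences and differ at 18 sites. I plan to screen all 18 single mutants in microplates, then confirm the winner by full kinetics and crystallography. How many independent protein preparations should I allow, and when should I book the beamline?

Before fixing dates, notice that every stage accepts the same candidate list and asks only about function. Checks that look at the same consequence can all pass while the explanation is wrong. Fly geneticists meet this when two ways of disrupting a gene both yield sick animals, yet inherited nulls are healthy, possibly because different artifacts produce the same symptom.

For you, activity on the new sugar is that symptom. With 30 sequences, a residue gained repeatedly in later insects can be mistaken for one gained on your branch. It could win the screen and give a persuasive structure, while the real cause is weaker or missing from the list. Replication would not reveal this.

A mutant that recreates the shift still needs its date verified, so put that first in the schedule. Collect all usable homologs, including transcriptomes from early-diverging members of each lineage. There is no known safe number, so subsample and see whether placements have stopped moving. Rebuild both ancestors, count origins at each site, and screen the revised list. Three independent preparations are a reasonable start. Book the beamline once a candidate has both a stable placement and an effect.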